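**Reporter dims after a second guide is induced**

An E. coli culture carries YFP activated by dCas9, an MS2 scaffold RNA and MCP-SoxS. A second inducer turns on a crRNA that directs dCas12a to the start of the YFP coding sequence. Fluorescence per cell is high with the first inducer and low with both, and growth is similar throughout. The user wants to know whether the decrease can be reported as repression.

Yes, subject to the usual control. Dimming can mislead when a plain sgRNA and an MS2 scaffold RNA share dCas9, because the sgRNA can apparently take the protein away from the activator. That calls for matching scaffolds, although labs differ on how much it matters. Here the repressing crRNA loads into dCas12a, so it does not compete for dCas9. Keep both guides as they are. Check that a non-targeting crRNA leaves activation intact, then calculate fold repression by dividing background-corrected fluorescence with the activator alone by that with both guides.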